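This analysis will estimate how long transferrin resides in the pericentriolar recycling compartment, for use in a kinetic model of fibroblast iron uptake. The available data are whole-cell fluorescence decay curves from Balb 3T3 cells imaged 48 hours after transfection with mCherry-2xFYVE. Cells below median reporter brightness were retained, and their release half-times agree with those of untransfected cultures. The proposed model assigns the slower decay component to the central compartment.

These curves sum release from all routes and can look normal without a central compartment. Expressed 2xFYVE can eliminate that compartment by sequestering PI3P, resembling Vps34 inhibition even in dimmer cells.

Before fitting, we will load transferrin for 45 minutes and collect stacks stained for Rab11a and γ-tubulin. We will plot the juxtanuclear Rab11a fraction and transferrin overlap with Rab11a against reporter intensity, alongside untransfected, mCherry-only and non-binding double C215S controls. Only expression ranges matching the controls will enter the model. If none matches, residence time will come from new, probe-free measurements.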